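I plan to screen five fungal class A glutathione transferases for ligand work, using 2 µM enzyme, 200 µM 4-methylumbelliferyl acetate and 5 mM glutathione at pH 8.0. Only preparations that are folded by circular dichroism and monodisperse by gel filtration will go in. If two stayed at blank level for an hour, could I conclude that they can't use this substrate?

**Best answer:** Misfolding is the usual suspect, but your quality checks make it unlikely.

Notice instead that five proteins get just one environment, and any whose requirements lie elsewhere will be underrated. In cell fusion assays, a schedule that suits an intact receptor understates how well a peptide rescues a truncated one, probably because that version engages slowly. Your inherited setting is 5 mM glutathione, and it could produce two false negatives.

So no, you couldn't. Class A isoforms can turn over this ester slowly without glutathione, which activates some and suppresses others below detection, probably through overlapping sites. Add a glutathione-free series with its own enzyme-free blank, keeping the enzyme micromolar. Count activity in either series. Titrate glutathione to distinguish suppression from a signal buried in higher background, and measure ligand inhibition with glutathione omitted.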